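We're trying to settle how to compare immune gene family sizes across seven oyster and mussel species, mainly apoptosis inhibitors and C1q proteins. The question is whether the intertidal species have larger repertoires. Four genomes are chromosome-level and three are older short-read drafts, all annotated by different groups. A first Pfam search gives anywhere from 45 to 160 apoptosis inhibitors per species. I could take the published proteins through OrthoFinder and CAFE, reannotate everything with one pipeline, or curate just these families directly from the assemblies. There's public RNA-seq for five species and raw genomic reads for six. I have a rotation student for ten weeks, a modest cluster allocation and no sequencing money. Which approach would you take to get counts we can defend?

I'd curate these families directly from the assemblies. Published counts partly reflect annotation methods, and full reannotation would eat the ten weeks while still mishandling tandem arrays.

1. In weeks 1 and 2, run BUSCO and fix your rules for intact, partial and pseudogenised copies. Start with apoptosis inhibitors, requiring a BIR domain, since C1q can run to hundreds of genes.
2. In weeks 3 to 6, align one trusted protein set to all seven assemblies with miniprot, relaxing its secondary hit limits. Catch missed loci with HMMER on six-frame translations, and inspect doubtful models against RNA-seq. Count loci, since isoforms and repeated domains inflate Pfam hits.
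3. In weeks 7 and 8, compare genomic read depth with single-copy genes. Half depth suggests separately assembled alleles or hemizygosity, both common in bivalves, while double depth suggests collapse. Flag the species without reads as unverified. Where near-identical copies share long flanks, search those for viral polymerase and capsid genes, and count any virus-borne copies separately. Integrated DNA viruses can add apoptosis inhibitors with introns and normal depth, though how often in bivalves is unknown.
4. In weeks 9 and 10, build gene trees and report intact and depth-adjusted counts, repeating the comparison with just the four chromosome-level genomes.

If time runs short, automate C1q and check a random subset. Uniform reannotation followed by OrthoFinder and CAFE is better only if you need a genome-wide background.

Before starting, map habitat onto the species tree. If the intertidal species form one clade, you have a single evolutionary contrast and should present the result descriptively.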